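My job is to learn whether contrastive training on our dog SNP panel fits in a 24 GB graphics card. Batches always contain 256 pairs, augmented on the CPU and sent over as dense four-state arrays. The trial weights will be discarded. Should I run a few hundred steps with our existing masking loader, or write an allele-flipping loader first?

A short trial might seem liable to miss an unusually large batch, but ours are all one size.

What catches my eye is that masked views keep every visible value true, which probably lets a network pair them by fingerprint. On dog breeds, that recipe gives around four times the held-out error of flipping, even with heavier masking. Any encoder we meant to keep would need flipping as its main augmentation.

My trial network may well start learning the same shortcut. Yet its memory use depends on array shapes, the model and the optimiser, all identical under either loader. Poor weights occupy as much space as good ones.

I'll use the existing masking loader, run full training steps, and record peak memory.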